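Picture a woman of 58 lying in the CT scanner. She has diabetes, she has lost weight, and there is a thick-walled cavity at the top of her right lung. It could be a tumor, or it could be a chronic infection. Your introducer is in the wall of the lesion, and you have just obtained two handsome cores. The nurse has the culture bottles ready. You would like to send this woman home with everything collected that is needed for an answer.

Leave that introducer where it is. With the gun out, put a 10 mL syringe on the hub and draw back. You now have another specimen without another needle.

Your instinct will be to give it all to microbiology. Do give them sterile portions for culture and tuberculosis PCR, in amounts you have agreed beforehand. But save some in formalin, and ask pathology to make a cell block alongside the cores.

Why bother, with such handsome cores? Because they may contain nothing except the reaction around a cancer, while suction picks up malignant cells they never touched. The block would be a poor substitute for cores, since it misses more often. Read them together, believing whichever shows malignancy, and you might miss one cancer in twenty instead of one in ten.

Hold those figures loosely, because the evidence is narrow. Keep separate results in your own hospital and compare them with final diagnoses. And if her cavity still looks like cancer, keep investigating even when something grows. She can have both diseases.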